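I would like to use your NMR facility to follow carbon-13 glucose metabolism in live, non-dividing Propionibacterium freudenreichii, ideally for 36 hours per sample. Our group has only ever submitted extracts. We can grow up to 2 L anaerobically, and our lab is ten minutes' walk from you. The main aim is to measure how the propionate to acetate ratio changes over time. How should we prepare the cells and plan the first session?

Plan on a dense, strongly buffered, nitrogen-free suspension, and start with a 4 to 6 hour pilot before booking 36 hours. We will need to confirm the probe, tube size and biosafety arrangements with you.

1. Grow 1 L anaerobically at 30 °C to late exponential phase, using glucose so that the cells are adapted.
2. Wash twice in anoxic buffer and resuspend at roughly 20 to 30 mg dry weight per mL in 200 mM phosphate, pH 7, with 5 to 10% deuterium oxide. Allow 0.6 mL for a 5 mm tube or 3 to 4 mL for a 10 mm tube.
3. Rehearse for 36 hours with unlabeled glucose, checking consumption, pH, settling and gas production. Use fewer cells if glucose disappears early, and plan to vent carbon dioxide anaerobically.
4. Bring the cells sealed on ice without substrate, plus a spare aliquot.
5. Warm to 30 °C, record a baseline, then add 30 to 50 mM [1-13C]glucose. Collect proton-decoupled carbon spectra in 10 to 15 minute blocks.
6. Save the final supernatant for proton NMR or HPLC. Carbon peak ratios need correcting for relaxation, Overhauser enhancement and unequal labeling of the two products.

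If activity fades or pH falls below about 6 in rehearsal, use a pH-controlled vessel in your lab and submit timed supernatants. That also gives the ratio, with much less instrument time.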